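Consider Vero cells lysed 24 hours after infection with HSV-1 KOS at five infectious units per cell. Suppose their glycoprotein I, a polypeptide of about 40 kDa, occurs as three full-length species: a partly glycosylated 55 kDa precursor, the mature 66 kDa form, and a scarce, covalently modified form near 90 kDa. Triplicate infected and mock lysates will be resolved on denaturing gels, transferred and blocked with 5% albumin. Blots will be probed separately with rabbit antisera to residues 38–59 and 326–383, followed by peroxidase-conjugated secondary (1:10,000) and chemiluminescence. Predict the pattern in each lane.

All three species are full length, so each contains both the N-terminal region, residues 38–59, and the cytoplasmic tail region, residues 326–383. The first lies beyond the signal peptide and is retained after processing. Denaturation should expose both, and the glycans explain why the main forms migrate well above the polypeptide's 40 kDa.

One concern particular to this virus is that gE and gI form an Fc receptor that binds rabbit IgG, which could give infection-specific bands regardless of antibody specificity. A mock lane would not reveal that. However, strong binding depends on folded gE in complex with gI, and denaturing electrophoresis separates and unfolds them. Considerable refolding on the membrane would be needed to rival specific antibody binding, so this is unlikely to alter the pattern. An infected lane probed with preimmune serum would check it, which is most useful for the faint upper band.

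A modification could also mask an epitope, especially if the 90 kDa form carries something on its tail. However, a polyclonal serum against 58 residues will probably recognise several sites, and nothing given suggests that all would be blocked. Some difference in intensity between the sera is more plausible than a missing band.

Expect both antisera to show the same three bands in every infected replicate: a relatively sharp precursor at 55 kDa, a broader and probably stronger mature band at about 66 kDa, and a faint band near 90 kDa that may need a longer exposure. There should be no appreciable 40 kDa band, since the unmodified polypeptide is not among the species present. Mock lanes should lack all three, although each serum may give its own weak cellular background. Detection of the 90 kDa band by both sera would support its identity as gI, without identifying the modification.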